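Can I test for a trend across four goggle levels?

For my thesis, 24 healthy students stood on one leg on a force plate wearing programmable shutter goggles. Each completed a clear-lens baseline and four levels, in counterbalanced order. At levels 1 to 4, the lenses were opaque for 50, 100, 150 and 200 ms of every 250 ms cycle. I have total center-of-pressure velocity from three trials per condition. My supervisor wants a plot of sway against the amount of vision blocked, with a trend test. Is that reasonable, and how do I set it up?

Yes, that suits your design. Goggle levels become hard to order when the device holds the clear interval constant and lengthens the opaque one. Higher levels then block more vision but also flicker more slowly, so they need not be harder. Your cycle lasts 250 ms at every level, which means that all four flicker at 4 Hz. You can use occlusion as an ordered predictor in the usual way.

1. Divide each opaque time by the cycle length. Your levels block vision for 20%, 40%, 60% and 80% of the time.

2. Average the three trials for each student and condition. Look over the raw velocities, and count any failed or repeated attempts, since these add practice and fatigue.

3. Express each level as 100 × (level velocity − baseline velocity) / baseline velocity, using that student's own clear-lens value.

4. Plot this change against percent occlusion, showing individual lines and the mean with its confidence interval.

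5. Fit a mixed model with occlusion as a numeric predictor, position in the testing order as a covariate, and a random intercept and slope for each student. Test the occlusion slope two-sided. Fit only the four shuttered levels, because the baseline has no flicker and its change is zero by definition.

6. Inspect the residuals and check for curvature, for example by adding a quadratic term. Sway can level off as occlusion rises. If yours does, report the curve or the four means, because a single slope would describe it poorly.

If a straight line fits, report the change in sway per 20 percentage points of occlusion, with its confidence interval. State that the result applies to single-leg stance at 4 Hz. You need no additional conditions to produce the plot and test your supervisor requested.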